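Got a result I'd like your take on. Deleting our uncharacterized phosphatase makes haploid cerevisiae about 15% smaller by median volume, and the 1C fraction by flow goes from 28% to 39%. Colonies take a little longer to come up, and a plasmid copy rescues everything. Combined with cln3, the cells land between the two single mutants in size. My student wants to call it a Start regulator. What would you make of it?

My bet is a mild growth defect, and I wouldn't call it a Start regulator yet. Losing a Start inhibitor such as Whi5 typically gives small cells with a lower G1 fraction and nearly normal doubling time. Yours are small with more G1 cells and slower colonies, as many ribosome and nutrient signaling mutants are. The rescue ties the phenotype to the gene, but the intermediate double mutant is what independent effects would give, so it doesn't place the phosphatase in the Cln3 pathway.

I'd measure doubling times in liquid first, then film about 100 daughters per strain with tagged Whi5, on three separate days. Record birth volume, growth rate, and time and volume at Whi5 nuclear exit. Compare G1 duration at matched birth size, which changes little at doubling times of roughly 85 to 125 minutes, whereas slow growth alone makes cells exit smaller. Include whi5, scored by budding, and check that timing holds in controls slowed to the mutant's rate, such as wild type on a poorer carbon source and a couple of unrelated slow growers. Without time-lapse, percent budded against time after elutriation, from matched starting volumes, is a rough substitute.

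If mutant daughters are simply born small and wait as long as equally small wild-type daughters, it's a growth phenotype, even if they bud smaller. If they pass Start sooner or later at matched birth size while the slow controls don't, your student has a case, since a gene can affect both growth and Start. That's when I'd make the whi5 double and test a catalytically dead allele.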